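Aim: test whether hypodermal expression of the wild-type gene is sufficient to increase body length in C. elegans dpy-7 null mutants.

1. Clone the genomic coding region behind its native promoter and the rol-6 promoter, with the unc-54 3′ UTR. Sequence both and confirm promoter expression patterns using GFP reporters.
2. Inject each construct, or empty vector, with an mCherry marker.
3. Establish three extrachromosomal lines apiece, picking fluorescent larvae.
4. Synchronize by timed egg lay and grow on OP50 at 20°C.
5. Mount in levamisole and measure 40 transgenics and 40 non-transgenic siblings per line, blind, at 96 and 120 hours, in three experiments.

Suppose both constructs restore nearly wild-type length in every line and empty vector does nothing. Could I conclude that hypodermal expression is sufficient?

Sufficiency means that supplying the gene in the hypodermis is enough to lengthen the mutant, so we should ask whether anything else could explain the rescue. DPY-7 is a cuticle collagen, made by hypodermal cells and secreted into the overlying cuticle. Both promoters are active in that tissue. Their timing within the molting cycle differs, which might have explained a failed rescue, but it does not undermine a successful one.

Could expression elsewhere be responsible? Arrays can leak, the unc-54 3′ UTR can favor some posterior intestinal expression, and GFP reporters may miss weak activity. However, that UTR does not itself redirect expression to muscle, and a collagen made in the gut has no plausible route into the body cuticle. With two checked promoters and three lines each, leakage is a strained explanation.

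We might also worry about rol-6, since the familiar injection marker changes body shape. That effect comes from a mutant collagen coding sequence, and we are using only the promoter. Extra promoter copies could compete for transcription factors, but we would hardly expect two different promoters to restore nearly normal length to a null that way. Mosaic inheritance would tend to weaken rescue, and the largely syncytial hypodermis softens that problem anyway.

Finally, we can consider the measurement. Levamisole contracts muscle, but the siblings and empty-vector animals receive the same treatment. A difference in developmental rate is unlikely to mimic rescue at both 96 and 120 hours, when the animals should be adults. The empty vector also accounts for the marker and for carrying an array.

None of these risks looks large enough to change the design, so I would go ahead as planned. Given the stated results, we could conclude with high confidence that hypodermal expression of wild-type dpy-7 is sufficient to increase body length in the null mutant. The remaining risk that another tissue accounts for the rescue is small.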